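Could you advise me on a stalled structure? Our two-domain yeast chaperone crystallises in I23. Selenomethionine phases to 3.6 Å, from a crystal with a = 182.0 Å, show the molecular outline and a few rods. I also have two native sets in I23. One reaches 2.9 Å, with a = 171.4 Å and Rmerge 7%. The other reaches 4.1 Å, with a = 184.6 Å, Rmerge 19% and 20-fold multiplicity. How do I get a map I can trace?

Data like these often arise when crystals lose different amounts of water during handling. Drying can sharpen diffraction while bending the protein. Your best crystal has lost about 16% of its volume, so its domains may have moved too far for averaging with one rigid operator.

Average first with the 4.1 Å crystal, whose edge differs by only 1.4%. Its Rpim, roughly Rmerge/√(multiplicity − 1), is a respectable 4.4%, though you should check I/σ too.

Density-modify the selenium map, place tentative helices and mask them. Index the sets consistently and run DMMULTI, giving only amplitudes and sigmas for the partner and refining a near-identity operator.

Then cut out each domain's improved density and use the pieces as separate molecular-replacement models against the 2.9 Å data. Check that the placed domains adjoin, and calculate combined phases. Build fully only if both become interpretable, and confirm with Rfree.

The evidence for this order is thin, so treat the percentages as guides and check that averaging actually improves connectivity.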